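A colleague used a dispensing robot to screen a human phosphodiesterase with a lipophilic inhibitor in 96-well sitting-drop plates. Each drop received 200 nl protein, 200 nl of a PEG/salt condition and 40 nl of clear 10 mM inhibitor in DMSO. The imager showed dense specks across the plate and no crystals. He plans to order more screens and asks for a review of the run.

More screens may repeat the failure, because the inhibitor probably precipitates as soon as its DMSO is diluted, whatever the drop size. Change the stock solvent before cutting the dose, which can cost occupancy. Dissolve dry inhibitor at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and dispense the same 40 nl. Micelles probably keep it dispersed. Support for this mixture is limited, so plate it beside DMSO, each with protein-free and ligand-free wells, and verify any hit with an omit map.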